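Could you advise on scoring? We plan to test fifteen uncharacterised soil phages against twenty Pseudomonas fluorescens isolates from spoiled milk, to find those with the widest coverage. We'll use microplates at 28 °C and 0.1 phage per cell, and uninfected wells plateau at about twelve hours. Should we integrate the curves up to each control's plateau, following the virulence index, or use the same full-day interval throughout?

You know nothing yet about these phages' pace, and your first option sets a time limit suited to rapid ones. Under such a limit, something that works gradually gets the same score as something broken. Plant engineers meet this with the bioplastic PHB. Leaves harvested when fluorescent reporters peak can show no polymer, although the same constructs yield it a week or so later, after a second infiltration, probably in part because it builds up slowly.

Your control's plateau could be just as premature a harvest, making broad phages look narrow. Certain P. aeruginosa jumbo phages lyse cultures only after the control reaches stationary phase. For your species, that is a suspicion to test.

Use 0–24 hours for every pair. Count an infected-to-control area ratio below 0.8 as a hit if that clears control variation, and report speed separately as the time the cumulative ratio first passes that mark. Then rescore at the plateau and inspect any changed calls, which should reveal late lysers if you have them. If infected wells are still falling relative to controls at 24 hours, pilot a longer run.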